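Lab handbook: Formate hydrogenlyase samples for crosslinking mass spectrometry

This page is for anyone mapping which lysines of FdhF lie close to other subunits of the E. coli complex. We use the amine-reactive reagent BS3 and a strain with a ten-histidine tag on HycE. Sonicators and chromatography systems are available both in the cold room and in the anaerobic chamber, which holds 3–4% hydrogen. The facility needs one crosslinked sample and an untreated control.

1. Grow the cells fermentatively, then **work in air from lysis until crosslinking is finished.** The chamber seems the natural choice for an oxygen-sensitive enzyme, but purification there leaves only traces of FdhF to crosslink. Air keeps a portion bound. Reduction by hydrogen may be responsible, though this is unproven.
2. Break 10–20 g of cells by sonication or pressure in 20 mM HEPES pH 7.5, 200 mM NaCl and 1 mM DTT. HEPES replaces the usual Tris, which would consume BS3. This amount of DTT does not prevent retention in air.
3. Spin at 4,000g for 15 minutes to remove debris, then at 100,000g for one hour to collect membranes.
4. Solubilise the membranes in 0.5% LMNG for one hour. Include 0.005% in all later buffers to keep the complex soluble.
5. Load and wash a nickel column with 50 mM imidazole to limit contaminants. Expect the complex to elute at about 70–300 mM.
6. Gel-filter without imidazole and keep the earlier of the two main species. The later one has lost HycC and HycD.
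7. Pool fractions in which the 80 kDa band accompanies the Hyc subunits, and confirm FdhF by mass spectrometry. Peak symmetry and hydrogenase activity cannot show that it is there, and retention needs confirming after the change to HEPES.
8. Measure the yield before thawing more cells, because FdhF will be substoichiometric.
9. Set aside the control, then crosslink and quench the rest in air. Look for links from FdhF to HycB and HycF, its expected neighbours.
10. Label the results as coming from air-exposed complex. Oxygen cuts hydrogen uptake roughly twentyfold and appears to damage the [NiFe] site and proximal cluster, so treat links there and at the membrane junction cautiously. Use a separate anaerobic preparation for activity.

The atmosphere effect is known from a single laboratory. To check it here, split one cell batch between the two workspaces and compare the ratios of FdhF to HycE.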